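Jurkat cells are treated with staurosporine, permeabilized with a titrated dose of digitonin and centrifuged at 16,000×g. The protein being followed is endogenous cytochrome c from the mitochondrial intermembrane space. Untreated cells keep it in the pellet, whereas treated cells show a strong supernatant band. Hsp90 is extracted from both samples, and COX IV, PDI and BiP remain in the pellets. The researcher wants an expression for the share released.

Begin with what each fraction collects. The pellet signal P comes from protein retained in organelles. The supernatant signal is S = F + V, where F is free protein and V is cargo in small vesicles that escape the spin.

For proteins moving between the ER and Golgi, V can dominate, making a 100,000×g spin and an accessibility test necessary. Cytochrome c never takes that route, and its mitochondria have pelleted, as COX IV shows. V is therefore negligible and S ≈ F.

Correct for cell equivalents and calculate the released share as S/(S + P), as usual.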